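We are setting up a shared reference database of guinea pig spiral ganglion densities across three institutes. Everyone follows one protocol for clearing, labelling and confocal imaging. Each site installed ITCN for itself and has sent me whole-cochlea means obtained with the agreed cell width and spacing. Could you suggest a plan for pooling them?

Ask each site for a screenshot of its ITCN dialog before pooling, because two versions exist. The official ImageJ download reportedly lacks a threshold field, runs at 0.0 and exceeds hand counts by roughly 60%, despite matching size settings. That could masquerade as a difference between colonies.

Have everyone use the UC Santa Barbara version at 0.1. Where reanalysis is impossible, multiply only the means obtained at 0.0 by 0.63. This factor is provisional, so each site should check it against blind manual counts of identical areas.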